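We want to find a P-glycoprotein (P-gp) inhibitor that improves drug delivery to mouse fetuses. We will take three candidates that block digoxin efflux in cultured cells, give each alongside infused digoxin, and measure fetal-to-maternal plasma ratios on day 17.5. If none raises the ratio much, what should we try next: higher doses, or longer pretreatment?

**Best answer:** You are carrying a reporter from a simple barrier into one built differently. Blocking a gate makes little difference to traffic that already has a way around it.

The mouse placenta has two syncytial layers, with P-gp at their interface and gap junctions running between them. Digoxin, being slim and slow to cross membranes, probably takes the junctions. Even complete loss of P-gp raises its ratio only about 1.4-fold, so more inhibitor would gain little, and you might discard a good candidate.

Change the probe first, to paclitaxel. It is bulky and lipophilic, and full inhibition should raise its ratio roughly sevenfold at this age. Begin with about 3 µg/h subcutaneously for 48 hours and confirm steady state. Measure maternal and fetal protein binding by equilibrium dialysis under every treatment, then rank the candidates on unbound ratios, ideally against knockouts to mark the ceiling.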